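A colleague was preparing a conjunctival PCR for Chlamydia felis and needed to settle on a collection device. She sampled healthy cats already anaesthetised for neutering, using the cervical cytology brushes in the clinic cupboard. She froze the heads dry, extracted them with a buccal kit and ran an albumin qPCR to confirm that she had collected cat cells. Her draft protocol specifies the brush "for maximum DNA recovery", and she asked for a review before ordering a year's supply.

The draft should start from a small flocked swab. Albumin amplification shows that a brush collects something, but cannot show that it collects the most. On healthy feline conjunctiva, expect the soft swab to deliver roughly five times more host DNA, even under anaesthesia. Stiff bristles help detach cells, but a device must also reach the mucosa, retain the cells and release them during extraction. Better fit and release are plausible, untested reasons for the swab's advantage.

Before ordering, she should use both devices on each cat, randomising the eyes and excluding inflamed or infected animals. After her usual extraction, she should run albumin in duplicate with a standard curve and subtract each cat's mean swab Ct from its mean brush Ct. If the differences look normal, a paired t-test applies. The swab-to-brush yield ratio is (1 + E)^(mean difference), where efficiency E is 1 for perfect doubling.

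This check matters because the evidence covers only one model of each device and one extraction method. Any claim about detecting Chlamydia would require infected cats.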